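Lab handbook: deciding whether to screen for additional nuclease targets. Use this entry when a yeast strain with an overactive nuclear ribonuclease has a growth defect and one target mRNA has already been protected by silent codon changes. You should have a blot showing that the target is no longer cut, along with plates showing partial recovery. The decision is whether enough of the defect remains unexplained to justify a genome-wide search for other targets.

1. Scan the recoded region for new splice acceptors (pyrimidine, adenine, guanine) downstream of a donor and branch point, and recode to avoid them. New splicing can destroy the uncut RNA, leaving a defect that you would wrongly blame on other targets.
2. Compare a small in-frame deletion at the hairpin tip, confirming protein function and loss of cleavage. Better recovery suggests that the silent allele understates this target's importance.
3. Sequence RT-PCR products spanning the donor, edit and native acceptors. An exosome mutant helps because the products may be unstable.
4. Disable the donor in the unedited, silent and deletion alleles, since donor loss has its own effects. Suspect added splicing if this lifts the silent allele to the deletion's level but does little alone.
5. Repeat at several stress strengths and times, because the routes' shares shift.
6. Base the screening decision on growth rates from an allele without new junctions. The artifact is documented for only one gene, so test for it rather than assuming it.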